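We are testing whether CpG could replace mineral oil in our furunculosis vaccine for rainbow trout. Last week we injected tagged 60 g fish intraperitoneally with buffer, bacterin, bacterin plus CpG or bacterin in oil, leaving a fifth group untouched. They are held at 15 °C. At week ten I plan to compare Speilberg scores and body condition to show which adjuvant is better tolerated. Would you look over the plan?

Both endpoints could flatter CpG. Trout can become pigmented without adhesions, which Speilberg scoring overlooks because pigment appears only in its top two grades. CpG formulations may also cause abdominal fluid, inflating K = 100 × weight (g) / fork length (cm)³.

Keep all five groups and add a week-three necropsy, as swelling may be gone by week ten. On both dates, record distension first. Open the belly clear of the injection site and enter fluid and leftover vaccine separately.

Above all, supplement Speilberg with independent pigmentation and adhesion scores, each running from 0 to 3 for none, single, moderate and extensive. Examine the fat underlying the puncture, including in bacterin-only fish.

From every fish, fix the injection site and fat, anterior kidney, spleen, liver and heart. Stain with hematoxylin and eosin, adding martius scarlet blue for fibrin, and judge findings against same-day controls.

Analyze each score by date with Kruskal–Wallis and Dunn's tests, and tabulate affected/examined counts. Evidence for the CpG effect is sparse, so your early sample is the check on whether it occurs here.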